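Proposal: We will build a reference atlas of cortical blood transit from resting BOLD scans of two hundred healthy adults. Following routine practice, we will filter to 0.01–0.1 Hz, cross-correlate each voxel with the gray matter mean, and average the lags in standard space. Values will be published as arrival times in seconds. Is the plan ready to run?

Review: The atlas assigns the whole of a delay to distance covered, although the measurement also includes a local reaction. Places that react unequally will seem to be reached in turn even when prompted together, and averaging preserves any inequality that people share.

In your maps, the slow reactors are likely to be association and watershed cortex. Their lateness will look reassuringly like a perfusion image, but healthy arterial arrival varies by only about half a second. Your reference ranges would probably be too wide for true arrival.

The calculation can stay, but the interpretation needs revising. Cortical lags most likely express hemodynamic response timing more than the progress of a blood-borne signal. Synchronous stimulation can evoke a similar pattern, and it can persist in network signals once the global signal is gone.

As other groups' findings are mixed, run a pilot first. Use a wide-field checkerboard, 6 seconds on and 24 off, and correlate centered task and resting lag maps within activated cortex. Agreement would undercut the transit reading. Either way, title the atlas "BOLD lag" unless arrival is measured separately, and mask the draining veins and sinuses, where transport does add delay.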